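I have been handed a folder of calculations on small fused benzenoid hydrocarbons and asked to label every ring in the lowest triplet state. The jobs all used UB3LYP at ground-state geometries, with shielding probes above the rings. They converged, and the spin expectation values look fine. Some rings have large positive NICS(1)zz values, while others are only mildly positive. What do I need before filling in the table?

I should rerun these with CASSCF-GIAO, with every valence π electron and orbital active, wherever I can afford it. Relative to that treatment, UB3LYP makes small acene triplets about 10–30 ppm too positive, however good ⟨S²⟩ looks. My mildly positive rings could therefore be nonaromatic. For the expensive molecules, I will add UHF-GIAO with matching geometry and basis, since it tends to miss in the opposite direction. Matching labels go in the table. Modest values of opposite sign get "probably nonaromatic," with both numbers. I won't subtract a constant, because the bias varies.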